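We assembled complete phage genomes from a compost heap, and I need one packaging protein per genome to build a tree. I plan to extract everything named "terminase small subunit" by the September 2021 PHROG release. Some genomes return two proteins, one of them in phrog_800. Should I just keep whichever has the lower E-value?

No. Favor the gene beside the large terminase, because E-values rank family resemblance and cannot detect a misnamed family. In Kuttervirus, phrog_800 is probably a deoxynucleoside kinase: it matches those structures and lies among nucleotide metabolism genes, away from the terminase pair. Search both of your candidates against pdb70, inspect coverage, and read their neighbors. Where structure and context agree on a kinase, exclude that protein regardless of its score and relabel it as putative, recording the old name, release and evidence. Mark unresolved cases as uncertain.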